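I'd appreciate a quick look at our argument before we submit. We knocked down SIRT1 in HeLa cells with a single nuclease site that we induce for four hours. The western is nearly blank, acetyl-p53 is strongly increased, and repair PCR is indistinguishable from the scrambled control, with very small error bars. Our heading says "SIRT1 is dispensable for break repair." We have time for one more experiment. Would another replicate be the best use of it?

Spend the time finding out whether SIRT1 still reaches the break. Acetyl-p53 reflects the overall pool, and what survives your siRNA could be ample for one site. Another replicate would share that weakness.

Fix both groups before induction, when it ends, and 4, 16 and 24 hours afterward. Adjust those times to recruitment in the scrambled control, since transfection may shift it, although evidence for that is thin. Keep the late samples, and save material for westerns and for checking cutting and repair.

Immunoprecipitate SIRT1, H4K16ac and total histone, with an IgG control, and amplify beside the cut and far away. Work in percent input minus IgG. Wherever scrambled cells give a clear signal, divide the knockdown's SIRT1 value by theirs. Normalize H4K16ac to histone.

Keep your heading if SIRT1 remains near background and local acetylation remains high all the way through. If SIRT1 arrives, even late, or you skip the measurement, write that repair was unchanged at the depletion achieved and the requirement is unresolved. Settling it would take a knockout, degron or inhibitor, checked the same way.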